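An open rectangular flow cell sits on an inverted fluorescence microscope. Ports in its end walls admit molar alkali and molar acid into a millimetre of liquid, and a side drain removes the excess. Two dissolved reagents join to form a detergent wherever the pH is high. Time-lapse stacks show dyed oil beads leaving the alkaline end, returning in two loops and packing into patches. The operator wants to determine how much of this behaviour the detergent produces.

Each bead track arises from bulk flow plus motion relative to that flow. The alkali port supplies both dense liquid and the conditions for making detergent, so approximately u = u(feeds) + u(detergent). The first term, possibly buoyant, can form paired loops alone, so direction cannot identify Marangoni stress. Removing either reagent eliminates the second term while retaining the first. Therefore, omit each in turn at unchanged feeds and depth, and subtract those velocity maps from the complete one. Count patches separately, because detergent may cause packing even when the velocity difference is negligible.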